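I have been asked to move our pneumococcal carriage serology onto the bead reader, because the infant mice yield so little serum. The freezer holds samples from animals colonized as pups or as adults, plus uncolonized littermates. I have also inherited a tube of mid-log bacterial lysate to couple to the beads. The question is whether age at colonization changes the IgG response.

Before coupling anything, I should consider what these mice actually saw. They carried aggregates and biofilms, and the resulting antibodies tend to react weakly with broth-grown cells. A more sensitive reader will not restore absent antigens. With only the inherited lysate, both ages could look alike simply because I had undermeasured them.

I need two bead regions, one for biofilm lysate and one for planktonic lysate. My first job is a crystal violet check, because a strain that barely forms biofilm will barely improve the signal. From a good former, I will harvest a washed 24-hour dish biofilm and fresh broth cells at an optical density of 0.3–0.5. I will match lysis, detergent carryover, and protein input per bead.

Each serum gets both regions at an unsaturated dilution, and uncolonized littermates should stay low on each. I will report both net fluorescence values, adding their ratio where the planktonic value clears background. The supporting evidence is narrow, so I must verify the advantage on beads. Any verdict on age waits for both readouts and the carriage densities.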